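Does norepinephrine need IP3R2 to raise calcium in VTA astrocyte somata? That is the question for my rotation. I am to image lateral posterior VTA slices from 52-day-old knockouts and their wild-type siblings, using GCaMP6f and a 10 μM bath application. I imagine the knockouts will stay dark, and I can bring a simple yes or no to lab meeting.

I should not count on darkness. Most knockout somata here can still respond, holding a rise about a third as high as the wild-type oscillations. Merely tallying responders would miss most of that change.

Labs differ over whether even wild types respond, so I will verify ours first. Without that, a quiet knockout means nothing. Then I will image both genotypes identically and calculate (F − F0)/F0 against the pre-drug baseline, which preserves plateaus. I will bring responders' peak heights, first-minute areas and example traces to the meeting.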